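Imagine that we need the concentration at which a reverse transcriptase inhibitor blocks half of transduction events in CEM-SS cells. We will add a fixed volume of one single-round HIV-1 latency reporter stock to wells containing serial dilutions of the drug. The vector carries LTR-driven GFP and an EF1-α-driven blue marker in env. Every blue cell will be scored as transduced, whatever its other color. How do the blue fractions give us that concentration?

A cell turns blue when a vector enters, completes reverse transcription and expresses its marker. If successful events occur independently, averaging m per cell, the chance of having none is exp(−m). The blue fraction is thus f = 1 − exp(−m), which gives m = −ln(1 − f).

Turning green takes a further step that depends on Tat. This is where a cassette between the tat/rev exons can mislead, by depleting Tat and Rev and inflating apparent latency. Experience differs among labs, so a latency measurement would call for checking tat/rev RNA against the parent, relocating a strongly depleting cassette downstream, and matching total infection across constructs.

That further step appears nowhere in our equation. EF1-α drives the blue marker without help from proviral Tat or Rev, and silent and active proviruses are counted alike. Any effect of the design on the stock's titer is shared by all wells and cancels in a ratio.

Calculate m with drug divided by m with vehicle, fit this against log concentration, and report the concentration at which the curve crosses 0.5.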